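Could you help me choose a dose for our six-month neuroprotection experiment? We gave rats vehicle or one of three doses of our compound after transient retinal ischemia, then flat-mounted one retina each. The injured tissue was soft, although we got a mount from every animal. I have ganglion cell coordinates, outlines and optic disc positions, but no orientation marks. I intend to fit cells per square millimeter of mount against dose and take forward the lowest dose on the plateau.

Recompute the densities before fitting. Soft retinas can lose more of their cell-poor edge during dissection, which inflates density. Poorly protected groups could then look rescued, leading you to choose too low a dose. Totals won't help, because lost tissue lowers them.

Since you lack orientation marks, find the largest radius around the disc preserved in every mount across all four groups. For each rat, divide the cells within it by the tissue area within it, excluding cuts. Fit those values and choose your dose from that curve, remembering that it leaves peripheral protection untested.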